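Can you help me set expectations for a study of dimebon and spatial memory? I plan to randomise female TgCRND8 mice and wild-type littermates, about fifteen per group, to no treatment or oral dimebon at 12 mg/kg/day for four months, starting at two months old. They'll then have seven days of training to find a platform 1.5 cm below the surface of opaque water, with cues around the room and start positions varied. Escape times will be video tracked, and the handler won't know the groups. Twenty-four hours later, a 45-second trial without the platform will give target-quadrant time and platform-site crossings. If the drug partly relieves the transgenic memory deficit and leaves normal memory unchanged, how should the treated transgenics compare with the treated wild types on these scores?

I'll trace how a memory becomes a score. A mouse has to see the room cues, learn the platform's position, retain it overnight and swim there. By six months, TgCRND8 mice should have substantial amyloid pathology and a measurable deficit. Opaque water and varied starts largely remove direct sight of the platform and fixed routes as shortcuts.

Could dimebon change the score somewhere else along that path? It is an antihistamine with other receptor activities, so I can imagine altered alertness, swimming or motivation to escape, although a visual effect is less plausible. Escape time is most exposed, since swimming 10% slower adds about 11% to the same route. But both groups being compared receive the drug, so erasing or reversing their difference would take a large effect specific to one genotype. Nothing here suggests one, and antihistamine sedation usually wanes with continued dosing. The tracks will also give me speed, path length and floating, while quadrant time depends much less on speed.

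Then I ask what gets lost in the final number. Seven days of training could bring both groups near their fastest escape times, concealing a small residual deficit late in training. The earlier learning curve and the probe after 24 hours should preserve more of it. Crossings discard near misses and will number only a few in 45 seconds, so I expect them to separate the groups least clearly.

With partial relief, I expect treated transgenics to remain somewhat worse than treated wild types, with longer escape times, less target-quadrant time and fewer crossings. Their quadrant time should probably lie above the chance level of about 11 seconds but below the wild-type value. The gap should be smaller than between the untreated genotypes, with the two wild-type groups alike. At fifteen per group, the remaining gap may miss significance, which would not establish full rescue. The evidence of benefit will be treated transgenics outperforming untreated transgenics.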